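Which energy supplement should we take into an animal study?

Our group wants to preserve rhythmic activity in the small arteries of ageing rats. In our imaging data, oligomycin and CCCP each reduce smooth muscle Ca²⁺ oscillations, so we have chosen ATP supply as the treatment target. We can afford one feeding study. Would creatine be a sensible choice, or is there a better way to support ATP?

Best answer:

Check the target before buying any diet. Oligomycin can dampen oscillations through reactive oxygen species (ROS), and CCCP can do so through mitochondrial depolarization. Your data could therefore arise even with adequate ATP.

Repeat the imaging with vehicle, oligomycin at 1 µM for 20 minutes and CCCP at 1 µM, each alone and with the antioxidant MitoTEMPO at 10 µM. Take 1 − after/before for spike size and frequency, and ask whether MitoTEMPO lowers it. Rats are the replicates, and Welch's test suits separate groups. Monitor both total ROS and superoxide so that you do not overlook an increase.

If oscillations are protected while the synthase remains blocked, your case for creatine weakens considerably. If the antioxidant also protects against CCCP, investigate ROS as a common mechanism. If it prevents the ROS rise without restoring activity, see whether ATP actually falls before committing animals.

Not every lab finds this effect, and the evidence is thin, so use arteries from your aged rats for the check.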